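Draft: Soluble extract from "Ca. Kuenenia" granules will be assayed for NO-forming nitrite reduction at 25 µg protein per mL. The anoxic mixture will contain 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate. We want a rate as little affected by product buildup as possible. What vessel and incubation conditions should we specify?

Comments: Designing around a single obstacle encourages judging each measure only by how well it removes that obstacle. A measure can succeed on those terms and still harm the result.

For NO buildup, the obvious measures are a bigger headspace and a shaker. The first improves activity in these extracts. The second has been observed to reduce it, though the finding is narrowly supported and unexplained. Specifying both risks the very underestimate you want to avoid, so specify ample gas space and static incubation.

1. Start with 0.5 mM nitrite and seal 0.3 mL in a 20 mL vial, alongside enzyme-free blanks.
2. Stand the vials in darkness at 30 °C.
3. Measure linear nitrite loss over two to four hours.
4. Do not introduce shaking unless blank-corrected, side-by-side replicates show that it helps.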